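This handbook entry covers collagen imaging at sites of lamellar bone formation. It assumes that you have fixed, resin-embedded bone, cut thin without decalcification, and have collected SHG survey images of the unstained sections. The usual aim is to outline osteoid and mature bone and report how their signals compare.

1. Capture both regions in one frame, setting the gain on the osteoid. Deep osteoid should be brighter despite its sparse fibrils, so it saturates first. Its molecules seem already ordered, while mineral may dim mature bone.

2. Map mineral on that exact section with backscattered electrons or calcium and phosphorus mapping. The band is only about 8 µm wide, so a neighboring section cannot substitute.

3. Overlay the images by matching osteocyte lacunae. Tissue edges are unreliable because backscatter can miss osteoid.

4. Draw regions from the overlay, provisionally calling the mineral-poor, SHG-positive border deep osteoid. Assigning the brightest matrix to bone would reverse the identities.

5. Rotate crossed polarizers to check the assignment. Deep osteoid has birefringent bands continuous with the lamellae, whereas superficial osteoid lacks birefringence.

6. Calculate (osteoid − background)/(bone − background) for adjacent, similarly oriented regions, because orientation also affects intensity. Keep the mineralization gradient separate.

7. Expect a ratio above one, but verify it across animals, because the evidence is thin. Do not extend this expectation to woven bone, thick specimens or decalcified tissue.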